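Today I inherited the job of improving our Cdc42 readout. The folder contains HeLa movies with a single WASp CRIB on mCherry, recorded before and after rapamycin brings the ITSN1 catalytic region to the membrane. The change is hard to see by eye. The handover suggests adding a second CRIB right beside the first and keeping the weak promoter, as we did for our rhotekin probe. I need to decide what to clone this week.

First I must build alternative layouts and look at them before adding any rapamycin. What suits rhotekin may spoil this probe, because adjoining WASp CRIBs can coat the plasma membrane at rest despite a weak promoter. I could gain avidity and lose the cytosolic starting point I need.

I'll keep our single CRIB as the reference, make CRIB–mCherry–CRIB, and attach one CRIB to dimericTomato. Both new layouts should move better than the reference. They only partly prevent the resting rim, so each gets compared with free fluorescent protein, and strong rims disqualify.

How sure am I? The tandem evidence is qualitative and covers just one construct. Amplified phosphoinositide binding is plausible but untested. If I make the tandem too, the same resting images will show how ours behaves.

For the survivors, I'll pick faint cells, since spare unbound probe conceals relocation, then recruit ITSN1 and image for about five minutes. After background subtraction, cytosolic depletion is 100 × (1 − after/before). I should anticipate about 15% from the reference, 20% from the sandwich and 30% from the dimer. A cytosol that stays fairly bright is normal. I also need the membrane-to-cytosol ratio to climb, with a membrane marker showing that shape changes aren't responsible.

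Then comes specificity. I'll swap in Rac and Rho activators, and afterward test binding to constitutively active GTPases held in the nucleus, using mitochondrial anchors if the probe stays outside it. Binding alone won't pick my winner, as domains such as TNK2's and Pak4's bind overexpressed active Cdc42 yet relocate poorly.

The dimer gets cloned first. It can bind overexpressed active Rac1, so an N-WASP CRIB sandwich is my fallback if Rac discrimination becomes essential. I won't claim that either distinguishes Cdc42's nearest relatives, and I'll recheck baseline and response after any change of linker, tag or cell type.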